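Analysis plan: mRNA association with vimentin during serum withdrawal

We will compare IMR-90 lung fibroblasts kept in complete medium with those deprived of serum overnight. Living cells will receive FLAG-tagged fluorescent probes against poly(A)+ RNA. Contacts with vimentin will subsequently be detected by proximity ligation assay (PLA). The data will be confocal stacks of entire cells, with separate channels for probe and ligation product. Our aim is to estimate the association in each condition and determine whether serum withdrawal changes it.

A hasty estimate from cells fixed in paraformaldehyde (PFA) could understate the association in both groups. Relative to methanol and acetone, 1% PFA can depress vimentin PLA signal, in either PBS or BRB80, while probe and filament images appear normal. Because hybridization precedes fixation, we will select the fixative for vimentin and validate it on PLA output.

**Preparation.** Cells will recover in growth medium for 15 minutes after delivery. The default treatment will be methanol for 10 minutes and acetone for 2 minutes, using the conventional undiluted solvents at −20 °C and three subsequent PBS washes. Antibody titration will begin two- to twentyfold more dilute than for immunofluorescence.

**Fixative pilot.** Before comparing serum conditions, we will run this treatment alongside 1% PFA in PBS for 10 minutes followed by 0.2% Triton X-100 for 5 minutes. We will image about 30 cells per treatment and repeat the pilot independently.

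**Outcomes.** For each cell, PLA frequency will equal the punctum count divided by RNA probe volume. Percent overlap will equal 100 times the probe volume overlapping PLA signal, divided by total probe volume. Probe volume will also be examined separately for RNA loss.

**Controls.** Each fixative will have an untagged probe control, which should give about 0.2% overlap or less. Each will also have cells exposed to 6 mM acrylamide for 4 hours to disrupt vimentin, which should nearly eliminate the signal.

**Decision rule.** Both serum groups will receive the fixative yielding the most specific PLA signal with RNA and filaments retained. Staining quality alone will not qualify it.

**Interpretation.** Overlap of roughly a tenth is plausible, but it is a relative index because labeling is deliberately incomplete. Support for methanol is narrow and does not cover 4% PFA, so the pilot must establish the size of any advantage here. It will not separate fixation from permeabilization, which change together.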